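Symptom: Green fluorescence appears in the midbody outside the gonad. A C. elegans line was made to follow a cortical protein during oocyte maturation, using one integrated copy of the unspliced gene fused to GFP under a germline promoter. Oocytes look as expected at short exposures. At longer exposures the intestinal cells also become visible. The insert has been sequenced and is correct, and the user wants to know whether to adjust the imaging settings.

Possible causes: Gut granules autofluoresce, but the intestine may also be making the fusion. Native introns can contain enhancers, and GATA-factor sites are a suspected, unconfirmed cause of intestinal expression from germline constructs. Neither single-copy integration nor an oocyte-specific protein excludes this.

Diagnosis: Keep the long exposure, because shortening it hides both causes. Acquire matching images of untagged animals at the same age. Calculate the transgenic gut intensity minus the mean control gut intensity. If this lies within control variation, no additional signal has been detected. If it is clearly larger, is specific to the GFP channel and is reproduced by independent insertions, treat it as probably real. Detecting transgene RNA in intestinal cells supports local expression over protein uptake.

Remedy: Check both strands of each intron for GATA sites, remembering that chance matches are common. Mutate the candidates or substitute synthetic introns, integrate at the same locus, and repeat the measurement. If the gut signal remains, or the construct never had native introns, examine the promoter, untranslated regions and insertion site.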